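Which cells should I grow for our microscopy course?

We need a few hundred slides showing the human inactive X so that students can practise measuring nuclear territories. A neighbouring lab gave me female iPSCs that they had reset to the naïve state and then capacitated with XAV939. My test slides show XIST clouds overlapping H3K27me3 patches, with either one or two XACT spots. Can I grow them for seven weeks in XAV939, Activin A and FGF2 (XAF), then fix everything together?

Best answer: An XIST cloud overlapping an H3K27me3 domain marks an inactive X, and both disappear when inactivation erodes in culture. XACT can persist on a newly inactivated chromosome, so your two-spot nuclei are usable.

Expand in E8 and fix as early as possible. Continuing Wnt inhibition in XAF sounds protective, but XIST can be gone after seven weeks there, while it persists in E8. The evidence covers only one line, so stain a spare coverslip before preparing the whole set, and count nuclei lacking both XIST and H3K27me3 domains.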